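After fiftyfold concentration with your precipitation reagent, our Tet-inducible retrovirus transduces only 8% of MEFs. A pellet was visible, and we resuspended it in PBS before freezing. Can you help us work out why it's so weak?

My best bet is low starting titer, compounded by losses during freezing in PBS. A visible pellet says little about yield, because serum proteins precipitate too. However, if the 8% comes from an inducible reporter, check induction first.

The quickest test is to titrate fresh supernatant, fresh concentrate and frozen concentrate on MEFs and NIH 3T3s, with and without doxycycline, alongside a constitutive GFP virus.

1. If the fresh supernatant is weak but the control is good, suspect the construct. Tet vectors are often large, and reversed cassettes can generate double-stranded RNA that lowers yield. Keep the cassette switched off during packaging, aim for over 70% transfection and harvest at 48 and 72 hours. For a reversed cassette, try cotransfecting a Nodamura virus B2 plasmid.

2. If total infectious units fall by much more than half after concentration or freezing, change the handling. Keep everything at 4°C, resuspend gently in complete medium and use it fresh, or store single-use aliquots at -80°C. If diluted concentrate works better, carryover is probably inhibiting infection, so concentrate only tenfold.

3. If genomic qPCR shows plenty of integrated vector but few cells express it, induction is failing. For Tet-On, confirm that the cells have rtTA, which may require a second vector, and give 1 µg/mL fresh doxycycline for 48 hours.

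4. If 3T3s transduce well but MEFs don't, the MEFs are probably dividing too slowly for MLV. Use passage two to four at 30 to 40% confluence, add 4 to 8 µg/mL polybrene and spin at 1,000 g for 60 minutes at 32°C. Repeat the next day.

If your vector has a selectable marker, the existing 8% may be enough to establish a pool. For primary MEFs too close to senescence for that, a lentiviral version is the better fallback.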